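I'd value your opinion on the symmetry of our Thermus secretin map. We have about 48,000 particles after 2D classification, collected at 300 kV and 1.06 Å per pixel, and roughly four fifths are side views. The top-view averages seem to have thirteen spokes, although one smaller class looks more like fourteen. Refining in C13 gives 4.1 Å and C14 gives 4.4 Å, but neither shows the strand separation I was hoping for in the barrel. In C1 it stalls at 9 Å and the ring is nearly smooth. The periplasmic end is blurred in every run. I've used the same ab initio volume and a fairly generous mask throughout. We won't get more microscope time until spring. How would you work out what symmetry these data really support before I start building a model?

I'd let the top views decide, and treat C13 as provisional. The gap between 4.1 and 4.4 Å proves little, because imposing even the wrong symmetry can inflate the FSC. Strands should be separating at a true 4.1 Å, so suspect mixed stoichiometries or incorrect symmetry.

Reclassify the roughly 10,000 top and tilted views alone, masked around the barrel, and calculate rotational power spectra of well-centred particles and unsymmetrised averages. Compare diameters too, as a 14-mer should be about 8% wider than a 13-mer.

Next, remove the shared reference bias by generating separate starting volumes for C12 through C15. Low-pass them equally to about 15 Å and run multi-reference classification in C1, using a soft barrel mask that excludes the micelle and periplasmic end. Repeat with different seeds, check that particle assignments hold, and refine each stable class in its own symmetry, followed by CTF refinement and polishing. Symmetry relaxation is a better check than plain C1, which often smooths out such repetitive rings.

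Build only when one map shows separated strands, bulky side chains and a convincing fit of an AlphaFold monomer without clashes between neighbours. If none does, stop at a docked model and collect tilted data in spring. The periplasmic blur is probably flexibility, so tackle it afterwards with symmetry expansion and focused classification.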